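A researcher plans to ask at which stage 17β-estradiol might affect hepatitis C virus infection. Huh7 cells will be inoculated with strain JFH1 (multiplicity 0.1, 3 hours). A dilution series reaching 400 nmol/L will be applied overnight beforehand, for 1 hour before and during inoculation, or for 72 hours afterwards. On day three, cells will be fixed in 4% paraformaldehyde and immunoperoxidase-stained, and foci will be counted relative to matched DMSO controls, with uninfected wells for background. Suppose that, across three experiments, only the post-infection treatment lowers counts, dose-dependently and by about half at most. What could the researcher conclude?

Let's go through what touches these cells. DMSO can alter Huh7 growth and permissiveness, but it is matched, so it cannot explain the dose response. Paraformaldehyde and the staining reagents arrive after the biology is over and treat every well alike, while uninfected wells cover background peroxidase activity.

Next we have the medium and plastic. Serum binds estradiol, plastic takes up some, and serum steroids or phenol red may add a weak estrogenic background. These would mostly blunt an effect or shift the effective dose. They could hide a small early effect, but would hardly create a dose-dependent late one.

What else might estradiol do? The post-infection arm has much the longest exposure, so we should consider whether it simply thins the monolayer. Halving the count that way would take substantial cell loss or growth inhibition. That is a concern at concentrations in the tens of micromolar, but is unlikely at 0.4 micromolar. A nuclear counterstain would readily confirm this.

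Then we come to what the stain counts. Over three days, JFH1 replicates, assembles, leaves cells and infects others. A focus is scored only if it makes enough antigen, and released virus can seed additional foci. Reduced replication, reduced virus output or impaired spread could therefore all lower the count. This limits how finely we can assign the stage, but leaves the broad timing comparison intact.

We can reasonably conclude that estradiol partially inhibits infection when present after inoculation, most likely at a step after initial entry, with no detectable effect on entry or lasting protection from pretreatment under these conditions. We cannot yet choose among replication, assembly, release and spread. A subgenomic replicon would test replication, and single-cycle intracellular and extracellular infectivity titres would separate assembly from release. The highest doses are also well above ordinary non-pregnant circulating levels.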